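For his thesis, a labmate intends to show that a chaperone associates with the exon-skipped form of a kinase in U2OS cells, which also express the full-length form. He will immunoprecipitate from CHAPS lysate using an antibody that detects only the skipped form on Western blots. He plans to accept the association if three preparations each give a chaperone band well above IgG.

Replicates against IgG cannot establish which form is involved. Despite clean blots, an antibody can recover the other splice form and partners with its own target missing. A PKM2 antibody does this in HeLa extracts, so he should check his. He should add matching pulldowns from cells lacking only the skipped form, then probe all inputs and eluates for both forms and the chaperone. Continued recovery above IgG leaves the question open. The thesis should credit the skipped form only if its knockout removes the chaperone from the eluate but not the input.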